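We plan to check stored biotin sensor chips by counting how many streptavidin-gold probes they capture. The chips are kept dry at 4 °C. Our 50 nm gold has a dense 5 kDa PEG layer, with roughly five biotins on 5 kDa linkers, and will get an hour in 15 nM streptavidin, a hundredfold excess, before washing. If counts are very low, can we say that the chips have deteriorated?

Your readout depends on an earlier binding step, at sites lying flush with a thick coating. High affinity is little help when surrounding material blocks the approach. Antibodies that bind the purified blood protein C1r tightly, for instance, can barely detect it in serum, probably because its partners conceal it.

Here the concealing partners would be the gold's own PEG chains. Probes that never acquire streptavidin will pass over a perfect chip, and you could throw away good stock.

With linker and layer the same length, the biotin is probably buried, and association runs at only about 10²–10³ M⁻¹s⁻¹. Expect three-quarters or more of your probes to be empty, because concentration and time govern loading once protein is in excess. Remake them with 3 kDa PEG around the 5 kDa linkers, and load for an hour at about 200 nM. On a fresh biotin surface, compare their initial capture rate with that of an equally concentrated portion loaded at 2 µM. Once the two nearly agree, use those probes to compare stored and fresh chips.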